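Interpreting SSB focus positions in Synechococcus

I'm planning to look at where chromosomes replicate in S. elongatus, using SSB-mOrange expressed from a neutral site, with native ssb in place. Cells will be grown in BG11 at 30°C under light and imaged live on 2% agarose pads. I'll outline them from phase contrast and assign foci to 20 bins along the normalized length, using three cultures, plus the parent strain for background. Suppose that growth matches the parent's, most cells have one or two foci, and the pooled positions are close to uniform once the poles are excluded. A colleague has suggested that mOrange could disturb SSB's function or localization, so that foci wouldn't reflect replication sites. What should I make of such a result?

Let's start with what we'd expect. S. elongatus carries several chromosome copies spread along its length and replicates them asynchronously, usually one or a few at a time. That predicts one or two foci per cell at widely varying positions.

Now we can weigh your colleague's concern. SSB's C-terminal tail recruits partner proteins, and a tag can interfere with that. But native SSB remains to supply functional tails in mixed tetramers, while the fusion only needs to bind single-stranded DNA to mark forks. Normal growth argues against serious disruption, although it cannot prove correct localization. To mislead us, most foci would have to be aggregates or repair sites. Aggregates tend to collect at poles, and widespread damage should slow growth, so neither fits well. The parent strain covers pigment autofluorescence.

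We should also remember that pooling can hide order, since regularly spaced chromosomes in cells with different copy numbers can give a flat histogram.

We can reasonably conclude that replication occurs throughout the nonpolar length, with no strongly preferred site such as midcell, consistent with copies replicating wherever they sit. That doesn't imply randomly positioned chromosomes, and the tag is an unlikely explanation.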